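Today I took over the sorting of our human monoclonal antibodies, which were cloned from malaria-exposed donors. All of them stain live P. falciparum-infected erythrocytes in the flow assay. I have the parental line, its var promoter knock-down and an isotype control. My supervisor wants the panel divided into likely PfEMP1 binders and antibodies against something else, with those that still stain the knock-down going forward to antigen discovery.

What would staining of the knock-down actually prove? That line seems to keep a little PfEMP1, and with sera this may explain half its signal. A good PfEMP1 antibody could therefore end up in the discovery pile.

I have no matched SBP1 knockout to keep PfEMP1 off the surface, so I need to remove the remnant. Trypsin sounds too indiscriminate, but that depends on concentration. RIFINs are cleaved at 1 mg/mL yet reportedly survive 10 µg/mL, which generally removes PfEMP1.

I will incubate both lines with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, inhibit, wash and stain. After subtracting backgrounds, I will calculate (P − T)/P from mock parental (P) and digested knock-down (T) signals. Values near one suggest PfEMP1, while values near zero favour another target.

These assignments are provisional, since the limited evidence comes from sera. Resistant PfEMP1 or another trypsin-sensitive antigen could mislead me. First I will compare 0, 5 and 10 µg/mL for a plateau and check RIFIN and STEVOR by Western blot.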